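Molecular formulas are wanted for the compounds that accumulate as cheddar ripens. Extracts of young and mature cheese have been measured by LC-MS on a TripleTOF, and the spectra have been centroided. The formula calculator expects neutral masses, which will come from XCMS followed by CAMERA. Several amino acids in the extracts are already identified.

Consider a molecule of mass M. Electrospray can produce [M+H]+ at M + 1.0073 and [M+Na]+ at M + 22.9892. Either peak alone leaves the adduct unknown. Together, their spacing of about 21.982 identifies both and fixes M.

Now let the protonated ion's third-highest scan have intensity I, and let its companion be a fraction r as intense. The default centWave prefilter requires three scans of at least 100. The first ion therefore needs I ≥ 100, but the pair needs I ≥ 100/r. If r is 0.1, compounds across a tenfold intensity range can appear in the table yet yield no mass, and hence no formula. Centroided TripleTOF signals can readily fall in that range.

It follows that you should start with `prefilter = c(0, 0)`. Reducing `snthresh` acts too late. The pair must also share a group, so use `groupFWHM` and relax `groupCorr` when imperfect peak shapes divide known partners. Accept stricter settings only if the identified amino acids keep their companions.

Practical evidence is narrow, and I depends on the instrument and software, so test both prefilter settings yourself.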